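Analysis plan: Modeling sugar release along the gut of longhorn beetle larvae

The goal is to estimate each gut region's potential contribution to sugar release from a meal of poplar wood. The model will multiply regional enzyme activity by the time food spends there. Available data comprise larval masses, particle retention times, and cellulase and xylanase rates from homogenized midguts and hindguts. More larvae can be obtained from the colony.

The model requires luminal rates. Homogenates include wall enzymes that probably cannot reach wood and could wrongly assign most sugar release to the midgut.

We will therefore open fresh segments, including the peritrophic membrane, and rinse out all contents before disrupting either fraction. Soluble and detergent-extracted luminal activities, assayed at regional pH, will be summed per gram of larva and multiplied by retention time. Walls will be reported separately.

Because evidence across species is sparse, we will calculate lumen/(lumen + wall) for every region. Existing data will supply relative contributions only if those fractions are similar.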